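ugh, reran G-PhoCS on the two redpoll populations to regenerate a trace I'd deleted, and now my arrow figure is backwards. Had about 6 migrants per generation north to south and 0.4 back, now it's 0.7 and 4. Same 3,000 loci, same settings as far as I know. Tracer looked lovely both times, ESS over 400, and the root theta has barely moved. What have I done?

Probably nothing. Above roughly one migrant per generation, G-PhoCS estimates can change in both size and direction between runs. The likely reason is that in nearly panmictic populations, gene flow in either direction explains the data almost equally well, so chains settle in different modes. ESS only measures mixing within the region a chain visited, and root theta can stay steady because it mostly reflects older coalescences.

Do rule out a label swap, since your numbers are close to mirror images. Compare the control files and any surviving logs for sample assignments and each band's source and target. Check whether your plotting script reads columns by position, and that it multiplies each rate by the recipient's theta, divided by four. If the raw rates and population thetas match any old summaries, the fault is in the conversion or figure.

If that is all clean, run four to six chains with different, recorded seeds and overlay the migration rates, both population thetas, split time and likelihood. Chains disagreeing at similar likelihoods would confirm the problem. If they all agree, a changed setting becomes more likely, though I would also try a second migration prior. Don't pick the nicest run or pool stuck chains, because the number landing in each mode isn't its posterior probability.

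For now, draw a double-headed arrow and report high gene flow (Nm > 1) of unresolved magnitude and direction, showing every run. The 0.4 and 0.7 are as suspect as the larger values. Claim direction only if chains agree and replicate runs on simulations matching your data recover one-way migration without inventing asymmetry under symmetric migration. As a cross-check, look for low FST and compare asymmetric and symmetric models in dadi or fastsimcoal2. Archive the seed and control file with each trace this time, so the figure can be reproduced.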